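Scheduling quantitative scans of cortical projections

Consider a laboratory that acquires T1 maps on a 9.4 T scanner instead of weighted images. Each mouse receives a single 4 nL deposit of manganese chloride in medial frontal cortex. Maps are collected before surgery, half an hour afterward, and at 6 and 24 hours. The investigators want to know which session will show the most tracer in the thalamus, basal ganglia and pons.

The telling detail is the 4 nL deposit, which will be almost exhausted within a day. Transport is much quicker than that. Estimate arrival as path length divided by about 5 mm/h, and even the pons is within two hours or so. Assigning remote structures to the last session therefore risks measuring them after they have faded. Relaxometry changes the readout but leaves these kinetics intact.

Classify regions by their supply. Direct targets, including pontine ones, should provisionally be higher at 6 hours. Regions behind a heavily loaded relay may still be rising at 24 hours. With a cingulate deposit, this means a falling locus coeruleus alongside a rising globus pallidus and substantia nigra, although both are nearer. An indirect connection alone does not justify predicting a rise.

Convert each map to R1 = 1/T1, subtract the half-hour regional value, and compare the two delayed sessions with animal as a random effect. Verify source depletion and examine nearby ventricles for leakage. The classification is a heuristic with thin support, and locating actual peaks requires additional sessions.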